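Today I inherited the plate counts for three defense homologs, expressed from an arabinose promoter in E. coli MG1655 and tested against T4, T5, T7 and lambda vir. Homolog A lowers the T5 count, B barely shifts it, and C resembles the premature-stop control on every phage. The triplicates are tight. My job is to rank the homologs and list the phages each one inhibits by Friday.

I need to measure phage multiplication in broth for all twelve pairs before ranking anything. C could be cutting progeny severalfold per cycle while still letting every plaque form. Tight triplicates would simply repeat that blind spot.

I will induce all strains identically, check that expression does not slow growth, and match them in exponential phase. Each gets 0.005 phage per cell, and the same dose goes into cell-free broth as input. A pilot will set each phage's sampling time, probably near three hours of shaking, with the control up at least a hundredfold and still climbing. If I wait for its plateau, inhibited phage could catch up.

After removing cells, I will titer everything on permissive, plasmid-free MG1655. R is final titer over input, and protection is log10(stop-control R / homolog R). I want means and uncertainties from three independent cultures.

Friday's table will rank within each phage and show both assays, since this family might do better on agar. Until then, C's entry reads "no reduction in plating efficiency."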